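A yeast deletion library is meant to show what cells do without each gene. Yet a sick mutant's library stock can withstand stress that kills a new knockout, probably because healthier variants took over during passaging.

A CRISPR plasmid with duplicate GAL1 promoters can also mislead: its biggest yeast colonies are often unedited, probably having shed the burdensome editing machinery. Both examples suggest that the cells which flourish need not be those the experimenter intended.

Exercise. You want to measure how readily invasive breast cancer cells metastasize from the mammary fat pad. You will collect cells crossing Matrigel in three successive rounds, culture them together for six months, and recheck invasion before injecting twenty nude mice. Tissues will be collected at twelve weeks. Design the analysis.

Solution. This population also multiplies extensively before being judged, so small growth advantages compound. Parental-like cells carried through the Matrigel could prosper as the healthier yeast do, making the invaders seem responsible for metastases they never formed. Which type wins must be measured.

Months of stable invasion don't establish purity, and parental-like cells can generate almost all tumors and metastases. Identify a marker beforehand by comparing DNA content and profiling copy number in sorted peaks. Quantify each population in the injected batch and in unfixed tissue from every lesion, leaving out mouse stroma. Confirm ancestry with a second marker, since ploidy can change, and attribute each lesion to the cells found there.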